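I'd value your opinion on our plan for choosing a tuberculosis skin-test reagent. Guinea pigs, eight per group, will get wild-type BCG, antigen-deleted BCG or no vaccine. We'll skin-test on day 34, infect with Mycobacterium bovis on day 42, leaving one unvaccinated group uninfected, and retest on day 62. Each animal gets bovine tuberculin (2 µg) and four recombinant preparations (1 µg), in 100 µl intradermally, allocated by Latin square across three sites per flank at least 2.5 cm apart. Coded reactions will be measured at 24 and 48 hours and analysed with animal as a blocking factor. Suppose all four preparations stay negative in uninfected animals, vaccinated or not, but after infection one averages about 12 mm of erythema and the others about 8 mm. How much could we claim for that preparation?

The difference to explain is 4 mm, which is 50% in diameter and a little over twofold in area. Skin thickness and responsiveness vary along a flank, plausibly by a millimetre or two. To create this gap, position would need a larger effect and one preparation would have to occupy the best site consistently. The Latin square prevents that. Eight animals cannot balance six sites perfectly, but the leftover bias should be a fraction of a millimetre.

Interference between sites is also unlikely. Neighbouring reactions of 12 and 8 mm have radii totalling 10 mm, leaving about 15 mm of clear skin. Even a 20 mm tuberculin reaction would not meet its neighbour.

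The first skin test could conceivably sensitise animals to the recombinant proteins, since four weeks is enough for a response to develop. However, the uninfected group receives the same injections and stays negative on retesting, which argues strongly against that explanation. Twenty days after infection is fairly early, but reactions of 8–12 mm show that hypersensitivity has developed, and all preparations are compared simultaneously within each animal.

Provided the blocked analysis supports the difference, the preparation can be claimed to give the strongest reaction of the four at 1 µg in recently infected guinea pigs, with no detected reaction to either vaccine alone. That justifies choosing it as the lead reagent for distinguishing infection from vaccination. It does not establish greater diagnostic sensitivity, since 8 mm reactions may also be positive, or performance in cattle or people.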